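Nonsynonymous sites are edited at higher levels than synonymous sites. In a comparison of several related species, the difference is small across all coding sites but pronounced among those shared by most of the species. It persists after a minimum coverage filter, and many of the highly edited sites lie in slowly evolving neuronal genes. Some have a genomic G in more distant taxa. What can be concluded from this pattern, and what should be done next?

The pattern suggests that a conserved subset of recoding sites is maintained by selection, while most coding editing may be tolerated noise. Enrichment among shared sites is the strongest evidence, although it does not establish a benefit at any particular site.

The coverage filter makes sampling noise less likely but leaves ascertainment bias, since highly edited sites are more easily detected in every species. Slowly evolving neuronal genes may also retain ADAR substrates simply because their sequences are constrained. The genomic G is ambiguous: even if ancestral, it shows only that G was once tolerated. Editing may compensate for a G-to-A mutation or provide two useful protein forms.

I would proceed in this order:

1. Reconstruct ancestral states with several outgroups, keeping both sites that restore an ancestral amino acid and those that create a new one. Compensation and adaptive diversification both predict strong restorative editing, and a nonrestorative site may now prefer G.
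2. Compare nonsynonymous and synonymous sites within each sharing class, matching tissue, expression, gene conservation and flanking bases. Define sites in some replicates, measure levels in others, and bootstrap by gene. If the difference disappears, substrate or detection bias is the simpler explanation.
3. Count replacements by G, inferring ancestral editing without the tested species. Sites that prefer G should be replaced at least at the neutral rate. Assuming weak sites prefer A, at most NA = S × Nw/Sw strong sites do, where N and S count recoding and synonymous sites edited above 10%, and Nw and Sw those below 5%. If editability adds nothing, expect at least NA × RN + (N − NA) × RS replacements, using nonsynonymous (RN) and synonymous (RS) rates at matched unedited adenosines. A significant deficit, along with conserved pairing sequences, suggests that editability itself matters. Such a deficit is disputed in cephalopods and not established elsewhere, so vary species sampling and the rule for calling ancestral editing.
4. Test the best candidates by comparing wild type with uneditable and genomically encoded G alleles. Wild type outperforming both is the most direct evidence that having both forms is useful.

Before counting substitutions, confirm that each G comes from DNA reads, because transcript assemblies can record an edited A as G. If ancestral states remain uncertain, weight sites by their posterior probabilities and limit your claim to selective maintenance of conserved recoding.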